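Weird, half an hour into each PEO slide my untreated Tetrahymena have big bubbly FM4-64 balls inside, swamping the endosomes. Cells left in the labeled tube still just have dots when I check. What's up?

The slide is almost certainly causing it, since cells in the tube have had the dye just as long. Immobilized Tetrahymena can develop what look like multivesicular phagosomes, which collect FM4-64 and become more common with time under the coverslip, especially in PEO. Keep cells in the tube, mix small aliquots with PEO just before mounting, and image each for only about ten minutes.

The trigger is uncertain, but there are three things to check:

1. The PEO may be stressing them, especially as evaporation concentrates it. Use the lowest concentration that works, made fresh in the same buffer as the cells.
2. Cells may be squashed or running short of oxygen as the mount settles and dries. Use a spacer and fewer cells, or a humidified glass-bottom dish.
3. They may be eating the PEO and dye, making ordinary food vacuoles, though bubbly interiors fit this less well. These are fairly uniform, around 5 µm, and form at the oral apparatus. Washing out free dye before mounting should dim them.

If fresh mounts aren't enough, hold labeled cells for 30 minutes in a tube with PEO and on a slide without it, alongside your usual mount. Balls in the PEO tube implicate the polymer or feeding, while balls on the plain slide implicate mounting. If only your usual mount has them, it's the combination. A little India ink in the PEO will mark newly formed food vacuoles.

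For longer movies, try a thin low-melting agarose pad in a humid chamber. With any mount, check each cell through its depth in the dye channel and keep only those with few or no balls. Masking the balls isn't enough, as other trafficking may be disturbed too. Leave the late frames from existing slides out of your endosome measurements.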